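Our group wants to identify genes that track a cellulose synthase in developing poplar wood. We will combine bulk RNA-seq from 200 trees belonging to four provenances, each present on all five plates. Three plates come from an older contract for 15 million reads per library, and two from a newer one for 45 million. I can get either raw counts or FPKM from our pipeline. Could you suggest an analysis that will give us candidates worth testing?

Most people would correlate the FPKM values once the PCA looked acceptable. In human tumours that is unsafe. Many genes' counts aren't proportional to library size, so scaling leaves trends that PCA can overlook, and cohorts combining shallow and deep periods show spurious correlations while missing genuine ones. There, RUV-III with pseudo-replicates is the recommended correction. Neither the size of the errors nor the gain from correcting is established for poplar, so let your data guide you.

For every gene, calculate Spearman's correlation between FPKM and raw library size. Shuffle the library sizes among trees many times, recalculating each time. If the true spread is wider than nearly all the shuffled ones, expression depends on depth or something that accompanies it.

In that event, try RUV-III on log raw counts. Provided provenances are reasonably homogeneous, average each within plates holding at least two or three of its trees, and use those averages as replicates across plates. Supply control genes showing unwanted variation but little biology.

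Choose candidates from the corrected data if the spread narrows and known provenance differences persist.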